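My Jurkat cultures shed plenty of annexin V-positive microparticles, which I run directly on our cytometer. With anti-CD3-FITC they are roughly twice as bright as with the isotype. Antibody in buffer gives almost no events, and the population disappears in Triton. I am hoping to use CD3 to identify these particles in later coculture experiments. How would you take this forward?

First try that antibody on microparticles from B cells and monocytes confirmed to lack CD3. Antibodies can reach twice isotype simply by sticking to particles. Your buffer tube cannot reveal that, and Triton only shows that you have vesicles.

Prepare all particles identically in serum-free medium, then stain equal amounts with the same clone, fluorochrome and concentration. Subtract the negative particles' fluorescence from the Jurkat value. Accept CD3 staining only if the remainder consistently exceeds the variation between negative preparations. Otherwise, report no specific staining detected, which does not prove absence.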